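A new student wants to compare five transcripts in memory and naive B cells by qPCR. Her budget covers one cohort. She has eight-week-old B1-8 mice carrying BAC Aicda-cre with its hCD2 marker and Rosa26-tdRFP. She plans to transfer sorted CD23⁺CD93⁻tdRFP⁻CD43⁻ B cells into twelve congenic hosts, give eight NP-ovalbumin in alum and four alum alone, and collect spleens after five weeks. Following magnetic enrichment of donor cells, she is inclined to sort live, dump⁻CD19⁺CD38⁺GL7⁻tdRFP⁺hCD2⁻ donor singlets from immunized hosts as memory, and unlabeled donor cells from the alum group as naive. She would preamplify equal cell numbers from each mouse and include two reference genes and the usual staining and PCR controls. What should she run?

An Aicda fate reporter records past AID expression, whatever caused it, so tdRFP need not mean a response to the immunization. Here that concern is largely answered. Previously labelled cells are removed before transfer, and the alum hosts reveal how much labelling arises afterwards without antigen. Lingering germinal centre cells should be excluded by the CD38, GL7 and hCD2 gates. Incomplete recombination will miss some memory cells, but is unlikely to contaminate a naive sample taken from separate, unimmunized hosts.

The weaker point is the identity of those naive cells. Using all unlabelled donor cells as the comparator works when the donor is monoclonal, because they are then the same cells that would have responded. B1-8 fixes only the heavy chain, and NP binding depends on pairing with a lambda light chain, which only a small minority of the B cells carry. The memory sample should therefore be mostly lambda-positive and NP-specific, while the naive sample will be mostly kappa-positive with other specificities. These populations could differ in tonic signalling or self-reactivity before any immunization. Whether that affects these five transcripts is uncertain, but neither reference genes nor equal input would expose it, and there is no second cohort in which to check.

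Matching the populations will reduce the naive yield, already modest after five weeks, although enrichment and preamplification should make a hundred or so cells per mouse workable. Fluorescent NP would identify the relevant cells directly, but it engages their receptor shortly before RNA collection. Excluding kappa gives a reasonable match while leaving that receptor untouched.

She should run the planned cohort with anti-kappa added to the dump channel for both groups at the final sort, setting the common cell input by the lowest usable yield and treating each host as one replicate.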